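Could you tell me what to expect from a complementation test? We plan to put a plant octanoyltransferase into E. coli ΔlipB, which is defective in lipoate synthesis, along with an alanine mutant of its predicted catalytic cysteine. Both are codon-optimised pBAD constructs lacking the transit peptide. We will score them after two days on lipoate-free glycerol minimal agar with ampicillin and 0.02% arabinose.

Your test treats one substitution as equivalent to having no enzyme. Switching something off often leaves a remainder, though, and that matters whenever very little is needed to register. MRI room lights can disturb faint signals even with the wall switch off, probably because their power supplies stay live until the breaker is thrown.

Your substitution may be only the wall switch. Lipoate is needed in traces, and induction multiplies whatever activity survives, so the mutant could grow and make an important cysteine look irrelevant. That is only a suspicion for your enzyme. It comes from biotin synthesis, where demand is so low that an induced esterase can complement with its catalytic serine changed to alanine.

To settle it, streak mutant, wild type and empty vector on lipoate-free 0.2% glycerol plates with and without arabinose, and on a supplemented plate for viability. Let the uninduced plate decide, provided that the wild type grows well there and the vector does not. If the wild type needs help, titrate arabinose up from zero and stop at the first dose that works. Read growth that appears only with stronger induction as severe impairment, consistent with loss of the nucleophile.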